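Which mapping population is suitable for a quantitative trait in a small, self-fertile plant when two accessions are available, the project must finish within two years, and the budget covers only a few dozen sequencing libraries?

An F2 population analysed by bulked segregant sequencing is the best fit. It takes only two generations to produce, and pooling lets hundreds of plants be mapped with a handful of libraries.

Cross the accessions, confirm the F1 with a marker, and self it. Grow about 500 to 1,000 F2 plants in randomised positions alongside both parents, then pool equal amounts of tissue from the highest and lowest 10%. Sequence each pool to around 50 to 100x and each parent to 20 to 30x. Two independent replicates plus the parents need only six libraries. For a plant with a two to three month life cycle, this takes about a year and typically places moderate or large QTL within a few megabases.

If single plants give unreliable measurements, score F3 families in replicate and pool stored tissue from the F2 parents of the extreme families, at the cost of one more generation. Recombinant inbred lines are better for low heritability or multiple environments, but need six to eight generations, so they are mainly attractive if a genotyped set already exists. A backcross is useful when the aim is also to move an allele into one parent's background.

Keep tissue and selfed seed from every F2 plant, so that the second year can go to confirming peaks and narrowing them with inexpensive PCR markers.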